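Several tests amount to little more than one when a single fault could deceive them all.

A mouse carrying an engineered gene may retain an unwanted normal copy beside it. Blots and sequencing of heterozygotes both overlook this, since each expects normal sequence from the partner chromosome.

Antibodies bought separately may likewise converge on a false Western blot band, probably because they bind overlapping regions and therefore the same bystander. An antibody against an unrelated region provides a more independent test.

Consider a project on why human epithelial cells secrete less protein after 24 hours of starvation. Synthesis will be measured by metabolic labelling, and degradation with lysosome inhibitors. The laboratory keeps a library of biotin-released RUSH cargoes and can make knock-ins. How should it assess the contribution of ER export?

The library is convenient, but every member depends on unhooking, just as the mouse tests depend on heterozygous DNA and the antibodies on one region. Were starvation to slow that step, export would be blamed for losses arising elsewhere.

This mechanism is unproven, but RUSH can remain delayed after a day's starvation when other export assays have recovered. Concordant RUSH cargoes are therefore insufficient. Take one from the library, and add a cargo held in FKBP aggregates until 50 µM SLF ligand disperses them. Then knock a SNAP-tag into ERGIC-53 to follow a cargo with no release step. Confirm with 2-hour starvation that each assay detects slowing, and implicate general export only if all three are slow at 24 hours.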